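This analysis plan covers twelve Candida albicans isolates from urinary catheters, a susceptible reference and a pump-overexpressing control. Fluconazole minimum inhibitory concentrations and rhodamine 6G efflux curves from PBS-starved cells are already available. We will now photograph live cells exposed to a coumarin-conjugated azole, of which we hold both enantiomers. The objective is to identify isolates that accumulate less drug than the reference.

Only cultures labeled while growing in YPAD, starting at 1 µM probe, will be analyzed. The rhodamine conditions will not be reused, because PBS with or without glucose can leave susceptible cells unlabeled. Runs with a dark reference will be excluded.

Prolonged exposure can make this active drug amplify its own signal, although membrane damage is only the inferred cause. A pilot time course in the reference will therefore include both enantiomers. Background-subtracted intensities will be compared at one time, provisionally two hours, before the more potent enantiomer's curve pulls away.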